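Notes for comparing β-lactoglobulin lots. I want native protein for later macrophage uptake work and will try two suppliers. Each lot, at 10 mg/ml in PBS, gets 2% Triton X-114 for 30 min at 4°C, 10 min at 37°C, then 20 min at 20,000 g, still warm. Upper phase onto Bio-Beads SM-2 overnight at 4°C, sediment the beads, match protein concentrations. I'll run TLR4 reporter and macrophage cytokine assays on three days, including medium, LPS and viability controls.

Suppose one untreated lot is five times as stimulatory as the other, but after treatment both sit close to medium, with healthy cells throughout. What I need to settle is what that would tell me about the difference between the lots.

Let's ask how both lots could go quiet for the wrong reason while our controls pass. Those controls can't see protein folding, so could we have destroyed an active protein? We would need nearly complete inactivation, and a mild nonionic detergent at 37°C or below is unlikely to do that to disulfide-stabilised β-lactoglobulin. Matching concentrations covers simple protein loss.

Could leftover Triton suppress the response? Our separate LPS control wouldn't show that. However, phase separation followed by overnight Bio-Beads should leave very little, and healthy cells argue against substantial carryover. Spiking a low dose of LPS into each treated lot would check for subtler suppression.

We should also remember that Triton extracts lipopeptides and other hydrophobic material alongside LPS. These could contribute to the cytokines, but a matching fall in the TLR4 reporter points to endotoxin.

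So we would conclude that the fivefold difference came from an extractable contaminant, most likely LPS, with no evidence that the proteins themselves differ in stimulatory activity at this dose. It needn't mean five times as much LPS, because the responses are nonlinear. Either treated lot is a reasonable choice for the uptake work.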